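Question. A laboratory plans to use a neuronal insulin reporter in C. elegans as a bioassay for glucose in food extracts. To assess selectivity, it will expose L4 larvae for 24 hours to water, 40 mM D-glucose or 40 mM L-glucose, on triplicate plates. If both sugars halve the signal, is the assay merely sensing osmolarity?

Model answer. That inference treats an isomer lacking one activity as lacking them all. An analogue that affects the outcome inflates the apparent background and can swallow a specific effect. Thus the supposedly inactive isomer of one kinase inhibitor kills some leukemia lines more effectively than the inhibitor, for reasons unknown.

L-glucose is not metabolized, but it is still a reactive sugar. Counting its effect as background would understate the response to glucose and could condemn the assay wrongly.

Equal effects do not establish osmolarity: both forms lower such a reporter at 40 mM, yet sorbitol does not. The laboratory should reserve L-glucose for testing metabolism and include equimolar sorbitol in its first run. If each glucose gives a clearly lower signal than sorbitol, the assay senses more than osmolarity.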